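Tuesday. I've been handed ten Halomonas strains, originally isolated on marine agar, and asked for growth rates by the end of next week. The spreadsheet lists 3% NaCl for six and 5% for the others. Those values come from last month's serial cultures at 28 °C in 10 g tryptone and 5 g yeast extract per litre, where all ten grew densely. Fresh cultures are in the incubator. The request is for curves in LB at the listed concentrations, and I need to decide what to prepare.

A rushed set of rates would be wrong if I fitted through the lag phase or left the medium's background in the readings, so those need my attention.

Do the listed salt levels need questioning too? They would if they had been established in Marine Broth. Halomonas often wants more NaCl once it moves into LB, and for such a move I would start at 8% with 2% in reserve. But last month's tryptone and yeast extract recipe is LB. These strains have already grown through repeated transfers in the very base I'm using, and their isolation on marine agar doesn't change that. I can take the spreadsheet values as they stand.

I'll make two batches, with 30 g and 50 g total NaCl per litre, and preculture each strain in its listed one at 28 °C. Triplicate wells will start at OD600 0.05, with blanks from each batch. I'll read to stationary phase, fit ln(OD600) against time over at least two exponential hours, and report each slope with its medium and NaCl concentration.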